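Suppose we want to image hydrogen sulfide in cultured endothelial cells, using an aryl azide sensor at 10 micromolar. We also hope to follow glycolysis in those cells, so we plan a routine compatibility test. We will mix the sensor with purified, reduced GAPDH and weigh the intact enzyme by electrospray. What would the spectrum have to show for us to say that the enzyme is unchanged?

You need more than an empty space at enzyme plus sensor. One azidocoumarin, at millimolar levels, modifies a reduced bacterial peroxiredoxin inside an hour, without copper or alkyne, yet no adduct keeps the azide. You get a gain matching the reagent less N₂, and a species 32 daltons light. Whether micromolar sensors do this, in tubes or cells, remains open. So match your imaging dose, lighting and duration, and compare against solvent alone. Look at sensor mass minus 28.01, and at 32.06 below the enzyme. Make the azide-free fluorophore your dye control, and call GAPDH unchanged if no new peaks appear.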